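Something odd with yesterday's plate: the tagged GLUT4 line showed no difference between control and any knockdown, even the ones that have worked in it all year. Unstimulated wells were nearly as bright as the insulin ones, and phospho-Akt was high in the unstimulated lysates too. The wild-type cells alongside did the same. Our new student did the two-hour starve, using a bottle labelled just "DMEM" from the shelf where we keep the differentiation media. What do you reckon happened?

Most likely the cells were "starved" in medium containing insulin, probably a bottle of differentiation medium. That medium usually contains hundreds of nanomolar insulin or more, enough to activate Akt and bring GLUT4 to the surface before you added anything. High basal phospho-Akt in both lines points to a shared treatment and argues against a problem with the reporter. Your knockdown differences could have disappeared because two hours of saturating insulin let partially impaired cells catch up.

The next possibility is that the bottle contained serum, which also raises basal signalling, though usually less dramatically. After that, consider skipped washes leaving insulin behind, or insulin getting into the basal wells or a shared buffer. Ask the student to walk you through the steps and show you the bottle, then set it aside. Persistent froth on swirling suggests serum or BSA, but won't reveal insulin.

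To confirm it, take spare wild-type wells, wash them identically, and starve for two hours in either the suspect medium or freshly opened DMEM, each with and without a final insulin stimulation. Blot phospho-Akt and total Akt. High basal signal only with the suspect bottle settles it. If both are low, yesterday's washing or pipetting is the likely cause. If both are high, replace the shared buffers and BSA, and check that the cells have been off differentiation insulin for at least two days.

For the repeat, wash three times with warm PBS, starve for two hours in fresh serum-free DMEM with 0.2% BSA, and stimulate as usual, typically with 100 nM insulin for 20 minutes. Include a trusted knockdown and check depletion, since a failed transfection could separately explain the missing phenotypes. Any untouched sister plate should still be usable.

Exclude yesterday's plate, as it tells you nothing reliable about the knockdowns. Keep starvation medium on its own shelf and have everyone label additions, because anyone could have picked up that bottle.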